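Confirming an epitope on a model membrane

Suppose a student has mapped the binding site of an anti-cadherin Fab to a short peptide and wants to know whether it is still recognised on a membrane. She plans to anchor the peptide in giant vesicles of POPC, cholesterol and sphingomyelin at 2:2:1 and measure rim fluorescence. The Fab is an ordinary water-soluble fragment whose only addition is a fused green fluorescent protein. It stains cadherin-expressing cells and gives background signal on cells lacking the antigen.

Bare vesicles can exaggerate binding when a protein carries a membrane-seeking group, such as an attached aromatic compound. These groups can stick to cholesterol-rich bilayers that lack a cell's carbohydrate coat, and the vesicles then need a layer of PEG-lipid. This Fab has no such group, and the chromophore of its fluorescent partner is buried inside a soluble protein. The student can use her vesicles as planned.

1. Mix 40 mol% POPC, 40 mol% cholesterol and 20 mol% sphingomyelin in organic solvent, replacing a trace of POPC with a far-red lipid dye.
2. Divide the mixture into three. Leave one portion without peptide, and give the second one anchored epitope per 250 lipids. Give the third the same amount of a mutant whose critical residues are replaced by alanine.
3. Prepare epitope-bearing POPC separately as a positive control.
4. Dry the films and electroform in sucrose solution, keeping the lipids above their melting transitions. Transfer the vesicles to buffer of matching osmolarity in a blocked chamber.
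5. Add the Fab, starting at 250 nM for 15 minutes, and image at fixed settings without saturating the detector.
6. Select at least 20 vesicles per condition using the lipid channel. In the Fab channel, divide equatorial membrane intensity by background intensity. A value of 1 means no detectable binding.

Signal confined to the intact epitope shows that the Fab recognises it on a membrane, in agreement with the cell staining. If only the POPC control lights up, the peptide has not necessarily failed to incorporate into the other vesicles. A thicker, stiffer, cholesterol-rich bilayer may restrict access to an epitope lying close to its surface.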